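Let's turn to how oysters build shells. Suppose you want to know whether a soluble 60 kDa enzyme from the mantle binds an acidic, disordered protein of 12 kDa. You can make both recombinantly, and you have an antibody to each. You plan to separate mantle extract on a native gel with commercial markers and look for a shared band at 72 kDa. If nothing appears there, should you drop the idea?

Keep the idea until you know where that pair really runs. A native gel responds to shape and charge as well as mass, and your markers are quite different proteins from yours.

Take human SDHAF4, a small, disordered assembly factor. Purified and run on 10% native gels, it makes complexes of 100 kDa or less appear near 150 kDa, and by itself it produces a ladder. Not every lab sees those positions, and whether an oyster protein does anything similar is an open question. If it does, you could miss the true complex or mistake a rung for it.

So put four things on one gel: your extract, the enzyme alone, several dilutions of the small protein, and a purified pair whose composition you've verified. Keep them cold and blot from top to bottom with both antibodies. Were these membrane proteins, you would match the extract's detergent and lipid too.

Then immunoprecipitate the enzyme and look for its proposed partner. Assign the band when it lines up with your purified pair and the two proteins precipitate together.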